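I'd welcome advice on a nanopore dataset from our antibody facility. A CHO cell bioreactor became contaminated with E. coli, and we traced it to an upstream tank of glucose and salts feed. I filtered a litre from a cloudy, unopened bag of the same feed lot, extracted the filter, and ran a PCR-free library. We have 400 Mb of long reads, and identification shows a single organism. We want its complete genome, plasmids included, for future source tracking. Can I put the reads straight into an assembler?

Yes, assemble all the reads that pass ordinary quality control. Had you sampled the reactor, abundant hamster DNA could have left unaligned repeats that mimic plasmids, and picking reads by their Dam adenine marks would have been worthwhile. An unopened feed bag has never held CHO cells, so that source of false contigs is absent.

Your yield amounts to roughly 80-fold coverage. Use your usual long-read assembler and polisher, confirm that reads bridge each circular junction, and archive the chromosome and plasmids as your tracking reference.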